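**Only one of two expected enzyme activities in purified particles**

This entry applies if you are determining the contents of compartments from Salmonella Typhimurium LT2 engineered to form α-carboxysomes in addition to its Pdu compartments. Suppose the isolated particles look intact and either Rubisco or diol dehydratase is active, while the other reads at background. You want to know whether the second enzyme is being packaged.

The usual response is to repeat the purification and, if the blank persists, call the enzyme unencapsulated. Repetition, however, reproduces the same selectivity. In this strain, the standard procedure for either compartment yields that compartment's activity and no detectable activity from the other. Appearance cannot expose the gap, as both procedures give intact polyhedra with mean diameters near 120–130 nm, and carboxysome shell proteins occur in both products.

**Cause.** Most likely the two enzymes sit largely in different particles and each procedure picks out one set. Damage to the other compartment during purification is an alternative. The remedy is the same for both.

**Remedy.** Perform the two standard procedures side by side, with no changes to either.

1. Set aside two portions of unlysed cells, preferably from one culture so that they are comparable.

2. Isolate carboxysomes from one. Break the cells by sonication in Tris, EDTA, magnesium and bicarbonate buffer plus 10% CelLytic B. Clarify (12,000 × g), pellet (47,000 × g) and resuspend. Separate on 10–50% sucrose (105,000 × g, 30 minutes) and retain the 40% fraction.

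3. Isolate Pdu compartments from the other. Treat the cells with lysozyme and DNase I in Tris, KCl, magnesium and propanediol buffer combined 2:3 with B-PER II (room temperature, 50 minutes). Clarify (12,000 × g) and pellet (20,000 × g, 20 minutes). Wash, resuspend and repeat the clarification.

4. Determine Rubisco and diol dehydratase activity in both isolates, with the same protein input.

**Interpretation.** If the missing activity turns up in the isolate you do not normally make, your routine procedure was under-reporting it. A blank obtained by the other compartment's procedure is never a reason to declare an enzyme unpackaged. Make paired isolations your default whenever the question is what these cells encapsulate.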